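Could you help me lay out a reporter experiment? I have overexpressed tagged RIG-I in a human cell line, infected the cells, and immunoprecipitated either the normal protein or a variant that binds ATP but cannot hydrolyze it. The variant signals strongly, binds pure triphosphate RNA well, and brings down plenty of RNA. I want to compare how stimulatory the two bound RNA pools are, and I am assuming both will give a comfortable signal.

Expect the variant's RNA to do little or nothing in your reporter. Normal RIG-I uses hydrolysis to leave host duplexes, while triphosphate ends hold it on viral RNA. Your variant probably remains on the plentiful host RNA, leaving little protein free for viral ligands. The resulting gap is much larger than extra RNA would cause by dilution. Binding to a pure ligand does not test this competition, and the variant's own signaling can be driven by host RNA that normal reporter cells disregard.

First, establish what an inactive sample looks like. Carry an irrelevant protein and an RNA-binding mutant through the same infection and pulldown.

Second, include K270I. It is defective in ATP binding and signaling, yet its bound RNA should stimulate about as well as the wild-type pool.

Third, record RNA yield per recovered protein, and call the variant-to-wild-type ratio Y. Examine inputs and pulldowns for their 28S:18S ratios. A selective rise in 28S suggests that the variant is caught on ribosomes.

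Fourth, transfect equal masses, initially about 250 ng per well in 24-well plates, together with a wild-type titration. Subtract background, convert each response into an equivalent wild-type mass, and divide by the mass transfected to obtain A.

Fifth, calculate A × Y. A value around one fits unchanged capture with added host RNA, whereas a much lower value indicates lost stimulatory RNA. If the variant matches the negative controls, give only an upper limit.

Sixth, test the alternatives, since competition has been inferred rather than directly shown. Measure viral RNA before and after pulldown, as interferon induced by the variant might have suppressed infection. Combine the two RNA pools to look for inhibition of the reporter.

If you follow up with purified proteins, include ATP. Without it, or with a non-hydrolyzable analogue, wild type also holds on to ribosomes and the distinction largely disappears.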